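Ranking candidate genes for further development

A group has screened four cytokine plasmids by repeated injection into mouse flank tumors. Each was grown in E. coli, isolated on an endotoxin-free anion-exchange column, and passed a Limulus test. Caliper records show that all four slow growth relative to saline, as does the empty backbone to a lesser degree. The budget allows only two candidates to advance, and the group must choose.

Re-extract every plasmid, including the backbone, with Triton X-114 before ranking them. Column eluates can contain bacterial immunostimulants invisible to the Limulus test. Subtracting the backbone's effect is insufficient, because an impurity may act as an adjuvant and help one cytokine more than another.

Equilibrate the detergent three times against ten volumes of TE, pH 8.0 (six hours at 4°C, overnight at 37°C), retaining the bottom layer. Using endotoxin-free reagents, bring DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. Vortex with 0.03 volumes of detergent, ice for 15 minutes, and warm at 37°C for ten. Centrifuge at 400 × g for two minutes at room temperature and collect the top phase. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve in TE.

Repeat the screen and rank candidates against extracted backbone. Since the supporting evidence is limited, include saline and unextracted backbone from the same batch. Activity lost on extraction points to contamination, as the CpG motifs are unchanged.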